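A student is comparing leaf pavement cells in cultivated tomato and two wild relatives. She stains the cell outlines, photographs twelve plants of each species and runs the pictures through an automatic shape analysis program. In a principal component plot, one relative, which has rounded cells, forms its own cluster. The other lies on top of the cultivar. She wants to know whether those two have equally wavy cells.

A program's measurements describe only the cells it manages to outline, and the biggest, waviest cells can be the hardest to capture.

**Why does one clear cluster fail to validate the overlap?**

Rounded cells are readily captured, so reduced waviness shows up. A wavier species may lose its most distinctive cells and drift toward the cultivar. Photographing more leaves would repeat the same filtering.

**What should she do next?**

She should hide the species labels, rule a diagonal over each picture and trace all intact, well-focused cells meeting it. She then computes circularity, 4π × area / perimeter², and checks whether traced cells that the program skipped or split score lower than those it captured. If they do, or if the methods give different species contrasts, she uses her tracings, counting each plant as one replicate.

**What may she conclude?**

The overlap alone establishes neither similarity nor hidden waviness. The bias has only limited support, from Arabidopsis, and principal components can themselves obscure small shifts. Similarity requires a confidence interval from the tracings that rules out a biologically important difference.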